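When brief movements such as darts are detected by a speed threshold and labelled by the zones they touch, the result depends on how much surrounding track is included. With just one second added on each side, a large group difference in darts touching only one goal can become undetectable, and other differences can appear. The usual approach labels only the track between onset and offset. That tells you where movement is fast, but not where the animal came from or went next.

One possible cause is that the threshold keeps only the fastest part of a trip, so travel between goals looks like activity at one goal. Alternatively, the longer window may join separate movements, such as a dart at a safety platform and an earlier visit to a food lever. Use the following procedure in either case.

1. Label each unextended bout by the zones it touches, for example platform, lever, both or neither.
2. Label it again using the track from 1 s before onset to 1 s after offset.
3. Compare groups under each window and report both analyses, stating which conclusions change.

Extended labels are not necessarily more accurate. A longer window can only keep or add zones, and it may hold part of a trip, a whole trip or several movements. Before calling a bout part of a trip, confirm from the track or video that it lies within one unbroken movement between goals.

The effect is established in rats learning platform avoidance, with darts lasting up to 1 s in chambers roughly 25–30 cm long. Not every conclusion changes: a group difference in darts touching neither goal can persist under both windows.

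With other species, arenas or bout definitions, relabel bouts with 0.5, 1 and 2 s added on each side, and compare zone shares and group differences against bout-only labels. If a conclusion changes, report it for each window. If none does, report that stability, but do not assume the labels show origins or destinations, because every window may have missed the ends of a long trip. This check shows only whether these windows matter, not why.

Unextended bouts remain right for counts, peak speeds and locating fast movement itself, and when bouts already run from rest to rest. When you use brief bouts to infer or compare where animals go, label them both ways and report both.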